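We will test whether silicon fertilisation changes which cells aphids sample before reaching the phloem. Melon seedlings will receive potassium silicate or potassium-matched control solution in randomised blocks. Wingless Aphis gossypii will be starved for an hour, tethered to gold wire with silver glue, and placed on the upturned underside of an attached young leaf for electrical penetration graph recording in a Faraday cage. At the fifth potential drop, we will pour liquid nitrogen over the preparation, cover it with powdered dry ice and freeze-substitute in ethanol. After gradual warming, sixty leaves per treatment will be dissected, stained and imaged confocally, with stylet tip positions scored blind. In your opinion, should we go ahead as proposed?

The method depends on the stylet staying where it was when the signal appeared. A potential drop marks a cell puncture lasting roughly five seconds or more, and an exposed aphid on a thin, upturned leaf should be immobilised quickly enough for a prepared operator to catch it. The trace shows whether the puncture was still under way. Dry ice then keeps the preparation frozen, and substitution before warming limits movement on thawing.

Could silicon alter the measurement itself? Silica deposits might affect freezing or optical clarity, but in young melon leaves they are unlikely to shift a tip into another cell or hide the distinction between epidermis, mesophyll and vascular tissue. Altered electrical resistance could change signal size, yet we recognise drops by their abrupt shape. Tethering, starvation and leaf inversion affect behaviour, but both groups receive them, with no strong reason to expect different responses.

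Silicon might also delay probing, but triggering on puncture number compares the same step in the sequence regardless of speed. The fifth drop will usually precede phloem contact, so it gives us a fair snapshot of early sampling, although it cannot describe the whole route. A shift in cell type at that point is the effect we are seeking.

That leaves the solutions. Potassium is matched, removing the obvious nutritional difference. The comparison seems fair, then, provided there are stylets left to score. What does the pour do to the aphid before it freezes? On the upturned surface, a tiny insect and its wire take the full force of a violently boiling stream. That could sweep it away and pull out the stylets, which may be only shallowly inserted at the fifth drop. We would lose the marker, and the remaining samples might favour deeper insertions.

A young melon leaf is thin, so it should freeze through quickly while shielding the insect. I would change the geometry before going ahead. Let the aphid grip, turn leaf and tether together so that it hangs beneath, and pour onto the opposite face while recording. A short pilot counting retained stylets should then set how many freezes are needed.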